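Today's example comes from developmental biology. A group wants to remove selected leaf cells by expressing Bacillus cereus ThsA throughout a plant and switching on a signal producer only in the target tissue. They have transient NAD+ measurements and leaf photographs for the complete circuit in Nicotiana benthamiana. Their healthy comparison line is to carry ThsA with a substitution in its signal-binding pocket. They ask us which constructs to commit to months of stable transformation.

Before you answer, ask what else that pocket's domain does. The SLOG domain appears to be a brake as well as a sensor. Damage it, and the enzyme may run with no producer present. Their healthy comparison line might never survive regeneration. Could they pick another pocket residue? That is no guarantee, because other substitutions there can also raise activity.

So have them spend a week on transient tests. Put the mutant alone beside wild type alone in eds1 leaves, and include empty vector, catalytically dead N112A and constitutively active SARM1. Check that the ThsA proteins accumulate similarly, measure NAD+ at around 40 hours, and look for death on days five to six. Expect wild type to lower NAD+ mildly while the tissue lives. A mutant that lowers it further is a gain-of-function allele, even if the patch stays green.

For transformation, recommend N112A to control for catalysis, and wild type with a dead producer to control for signaling. And remember that our knowledge here comes from overexpressing one ThsA in one species. If they change plants, they must repeat the comparison.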